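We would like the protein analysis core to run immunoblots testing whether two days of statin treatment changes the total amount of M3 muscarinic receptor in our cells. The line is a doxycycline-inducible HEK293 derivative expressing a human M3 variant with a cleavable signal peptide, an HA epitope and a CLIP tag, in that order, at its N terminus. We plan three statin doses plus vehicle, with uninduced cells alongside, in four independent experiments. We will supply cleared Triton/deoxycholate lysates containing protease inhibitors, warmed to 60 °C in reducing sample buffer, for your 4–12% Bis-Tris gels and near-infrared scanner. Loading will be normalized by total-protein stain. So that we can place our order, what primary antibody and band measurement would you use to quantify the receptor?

You want total receptor, so the antibody must recognize its different forms about equally, whether or not the cells received statin. Anti-HA is the obvious candidate, so let us follow that tag through the cell.

The signal peptide is removed upstream of HA, leaving the epitope attached. However, it also sends the tag through the interior of the secretory pathway. HA contains tyrosines beside acidic residues, a setting that favors sulfation in the late Golgi. Such modification could weaken antibody binding to mature receptor while sparing the immature form. That is only a risk for your construct, but a change in trafficking could then look like a change in amount, and uninduced controls would not reveal it.

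Could a statin alter that balance? Besides lowering cholesterol, it restricts the lipids needed for Rab prenylation and N-glycosylation, so both trafficking and band position might shift. It can also activate caspases, which can cut HA, but your tag faces away from the cytosol, making that less worrying.

The CLIP tag is there for labeling, yet it also provides a sizable antigen. A polyclonal antibody recognizing several parts of it should be much less sensitive to one local modification, and choosing it adds no work.

The preparation seems reasonable. Heat can aggregate membrane receptors, but brief warming to 60 °C is gentler than boiling, and oligomers entering the gel can be counted. Clearing discards insoluble material, but Triton with deoxycholate should extract most receptor. Total-protein staining avoids relying on a housekeeping protein that the statin might change.

I would order a rabbit polyclonal anti-SNAP antibody specified to recognize CLIP on immunoblots. Sum all induction-dependent signal from intact receptor, including immature, mature and oligomeric forms, subtract the matching uninduced background, normalize to total protein, and compare with vehicle within each experiment. Run one lysate dilution series first to confirm linearity. I am confident about summing the forms, and moderately confident that this antibody will represent them more faithfully than anti-HA.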